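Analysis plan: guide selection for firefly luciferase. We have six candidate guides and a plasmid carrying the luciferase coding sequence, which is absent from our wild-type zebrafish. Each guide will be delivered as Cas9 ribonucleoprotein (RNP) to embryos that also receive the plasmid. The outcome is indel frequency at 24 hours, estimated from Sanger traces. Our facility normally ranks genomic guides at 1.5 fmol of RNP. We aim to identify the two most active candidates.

The usual first choice would be to lyse whole embryos and amplify the target. However, much of the plasmid appears to remain unedited in the cytoplasm, where washing cannot reach it. Observed editing then equals nuclear editing times the nuclear fraction of plasmid, so active guides may look inactive. We will therefore isolate nuclei, keeping steps 2–4 ice-cold and centrifuging at 4°C.

1. Inject 10 pg of plasmid into the one-cell cytoplasm, then 3 fmol of RNP, double our genomic dose, into the yolk. Separate injections prevent cutting in the needle.
2. At 24 hours, dechorionate 20 embryos per guide. Wash three times in 1 mL of 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6.
3. Homogenize with a micropestle in 20 µL of this buffer. Spin at 10,000 × g for 8 minutes and save the supernatant separately.
4. Resuspend the pellet in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. Repeat once with the pellet. This purification is the essential step.
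5. Bring the nuclei to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Incubate at 55°C for 2–3 hours, mixing occasionally, then at 95°C for 10 minutes.
6. Amplify about 600 bp with backbone-specific primers, using 3 µL per 30 µL PCR. Analyze traces with TIDE, since ICE can miss low frequencies.

Supporting evidence is limited, and the size of the dilution is unknown. We will test the supernatant to check enrichment and include a cloned endogenous target with a proven guide. Its plasmid copy should be edited somewhat less than its genomic copy in the same nuclei. Editing confined to the genome would suggest carryover or insufficient RNP.

We will report relative activities at equal doses, lowering the dose if every guide saturates.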